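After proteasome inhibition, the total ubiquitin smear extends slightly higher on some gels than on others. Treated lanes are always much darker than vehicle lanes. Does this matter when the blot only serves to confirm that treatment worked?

No. A much darker smear than in the vehicle lane on the same gel confirms that the inhibitor worked. How high it extends varies with gel percentage, run time, exposure and how well the largest conjugates transfer. Keep vehicle and treated samples side by side with a loading control, and carry on.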